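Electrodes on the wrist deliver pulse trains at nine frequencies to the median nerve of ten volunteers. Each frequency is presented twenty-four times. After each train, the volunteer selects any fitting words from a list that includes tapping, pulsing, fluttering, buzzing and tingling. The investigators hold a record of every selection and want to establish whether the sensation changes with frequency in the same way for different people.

A ticked word reflects both the sensation and the person's naming habits. Write person i's selection proportion for word w at frequency a, among perceived trials, as pᵢ(a,w) = bᵢ(w) + cᵢ(a,w), where b is the baseline and c is the change.

Suppose two people experience identical changes but assign them to different words. Their c tables then contain the same columns in different orders. Subtracting b leaves that mismatch intact, so their word-by-word correlation can remain near zero.

We therefore need a quantity that ignores column order. A sum over words does so:

dᵢ(a,a′) = √Σw [pᵢ(a,w) − pᵢ(a′,w)]².

The baseline cancels in the subtraction, and reordering the words leaves the sum unchanged. Our two people consequently have identical distances.

Nine frequencies yield 36 distinct pairs. Compute those distances for each volunteer, excluding the zero diagonal, and average Pearson's r between the lists over all pairs of volunteers.

This measures agreement about which frequencies feel relatively similar, without proving identical sensations. Real vocabularies are messier than reordered columns and validation is limited, so check against direct dissimilarity ratings where possible.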